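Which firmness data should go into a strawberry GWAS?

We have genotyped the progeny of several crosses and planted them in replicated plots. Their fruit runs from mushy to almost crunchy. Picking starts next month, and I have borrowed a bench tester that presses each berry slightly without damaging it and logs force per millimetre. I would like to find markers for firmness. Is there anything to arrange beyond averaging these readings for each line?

Skin strength and flesh firmness are partly distinct genetic traits, and an allele can raise one while lowering the other. Pressing a whole berry may blend them with size and turgor, so your tester could miss loci that trained fingers would find.

Train your team together on two scales from 1 to 9. A thumb rub rates skin from very fragile to very strong, and a gentle squeeze rates flesh from very soft to very firm. On picking day, take three ripe primary or secondary berries per plot, run them through the tester first, and then score them. Fit each trait separately, with genotype fixed and picking date and assessor random, and map the adjusted means.

Keep both scores as your primary traits unless the tester matches them in heritability and in genomic prediction of held-out lines, using about 100 random 80:20 splits. A positive correlation with the scores is not enough. The evidence for this advice is narrow and the blending explanation is untested, so make that comparison in your own crosses.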